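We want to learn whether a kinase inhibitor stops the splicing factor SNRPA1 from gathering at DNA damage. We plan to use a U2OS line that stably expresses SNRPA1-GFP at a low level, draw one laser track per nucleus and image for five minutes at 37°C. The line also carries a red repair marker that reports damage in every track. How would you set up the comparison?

Most people would worry that the laser might do too little damage, but your red marker covers that. I am more concerned that you need a scarce protein to turn up somewhere new while it has steady work elsewhere.

When many takers share a small supply, any one of them can get too little to give a signal. A fungus on nutrient agar barely shows the pigment that a distant bacterium induces, possibly because its dense growth leaves too little inducer per cell. Grown sparsely, it colours clearly.

Your supply is SNRPA1-GFP, and splicing probably holds so much of it that little can reach the track within minutes. Expect an almost flat trace even without the kinase inhibitor. With no stripe to lose, you could wrongly dismiss the kinase.

So establish a stripe first, by making more protein available. Express the fusion transiently at two to four times the stable level, recording each nucleus's starting brightness. Alternatively, treat the stable line for about an hour with 50 μM DRB to inhibit transcription or, separately, 100 nM spliceostatin A to inhibit splicing, alongside vehicle. Image immediately after damage, and confirm that GFP alone is not recruited. Then compare cells with and without your kinase inhibitor, and report the answer as applying to recruitment under those assisted conditions.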